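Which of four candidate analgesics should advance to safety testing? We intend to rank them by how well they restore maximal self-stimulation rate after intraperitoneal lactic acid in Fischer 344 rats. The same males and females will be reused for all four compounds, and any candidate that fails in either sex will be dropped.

Pilot ascending acid concentrations in each sex before rejecting any compound. At 1.8%, maximal rate falls in females but not males, so good candidates can appear to fail. Males respond to 5.4%, but avoid it in females, which limited evidence suggests may stay depressed for weeks.

Results differ between labs, so check yours: give saline, 0.9% and then 1.8% at 1 ml/kg on separate days, increasing gradually if needed. Always confirm recovery to original baselines before retesting. If one concentration gives similar, partial, reversible drops, share it. Otherwise, try sex-specific concentrations with matching drops, and rank candidates within each sex.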